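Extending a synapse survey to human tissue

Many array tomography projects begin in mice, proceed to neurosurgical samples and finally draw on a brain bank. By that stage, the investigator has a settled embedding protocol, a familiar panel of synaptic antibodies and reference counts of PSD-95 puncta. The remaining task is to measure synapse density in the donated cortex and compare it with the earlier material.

Treat each change in tissue history or processing as a reason to choose antibodies again. One might expect a trusted clone merely to stain more faintly, but its signal can virtually disappear. K28/43 labels PSD-95 well in mouse and surgical cortex, yet gives almost nothing specific in identically prepared autopsy cortex, mimicking severe synapse loss. Good performance on blots offers little reassurance.

Before altering fixation, test siblings, meaning other clones from the same immunization. Begin with K28/77, and include K28/74 and K28/37. Titrate each on serial 70 nm sections from several study donors, together with synapsin and an independent PSD-95 antibody. Disregard lipofuscin, and look for puncta that continue across at least two sections, border presynaptic label and avoid nuclei.

Prefer the clone that combines many synapses per unit volume with a high fraction of puncta at synapses. Apply it to every cohort, and verify any deficit with a second clone. Support for these autopsy choices is thin and qualitative, so do not assume that they detect synapses as completely as in surgical tissue.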